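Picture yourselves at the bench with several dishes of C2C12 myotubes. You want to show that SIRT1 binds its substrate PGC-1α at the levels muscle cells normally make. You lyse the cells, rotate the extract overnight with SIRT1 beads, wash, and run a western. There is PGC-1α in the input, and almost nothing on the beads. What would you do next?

I would go back to the incubator. Those cells have sirtuins too, and they may have finished the reaction before you arrived. Your antibody still sees deacetylated protein, but your bait may barely grip it. Inhibitor in the tube comes too late.

So let the modified form build up first. Try 10 mM nicotinamide in the medium for 24 hours, and give sister dishes vehicle. Pull down from both without adding NAD⁺, and judge each against its own input. We have little evidence on how widely this works, so check acetylation and cell health yourselves.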